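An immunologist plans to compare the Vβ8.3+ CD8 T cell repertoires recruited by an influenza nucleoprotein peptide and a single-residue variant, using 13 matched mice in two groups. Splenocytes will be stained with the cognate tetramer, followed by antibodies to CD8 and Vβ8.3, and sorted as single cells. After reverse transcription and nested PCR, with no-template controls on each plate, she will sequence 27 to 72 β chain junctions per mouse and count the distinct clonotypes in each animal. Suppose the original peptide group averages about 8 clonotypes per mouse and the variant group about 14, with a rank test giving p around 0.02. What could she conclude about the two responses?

Let's follow a T cell from the spleen to the final count. It first has to bind its tetramer and carry Vβ8.3, so we leave behind very weak binders and every clone using another Vβ. That would matter for a claim about the whole response, because the variant could recruit a different share of its cells through Vβ8.3. Her question concerns this subset, however, and each group is stained with its own cognate tetramer.

Next the cell has to be among the 27 to 72 sampled, and here we lose rare clones. Could unequal depth turn 8 into 14? These responses usually contain a few large clones and a tail of small ones, so the count grows much more slowly than the sample. With a roughly logarithmic accumulation curve, 8 clonotypes in 27 cells would become about 11 or 12 in 72. Even putting every original mouse at the minimum and every variant mouse at the maximum would struggle to produce the gap, and nothing suggests such a split. Subsampling the existing data to 27 sequences per mouse would confirm this easily.

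Then the transcript becomes cDNA, an amplicon and a sequence. Each cell contributes one vote regardless of amplification yield, polymerase errors rarely dominate a well, and the no-template controls watch for carryover. We do leave the α chain behind, so clones sharing a β junction merge, but that defines our unit of counting in both groups.

She can reasonably conclude that the variant recruits a more diverse Vβ8.3+ tetramer-binding splenic repertoire, with about 14 versus 8 β clonotypes detected per mouse at this depth. That may reflect more clones, more even expansion, or both. The counts are lower bounds for this subset and do not by themselves tell us about avidity or protection.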